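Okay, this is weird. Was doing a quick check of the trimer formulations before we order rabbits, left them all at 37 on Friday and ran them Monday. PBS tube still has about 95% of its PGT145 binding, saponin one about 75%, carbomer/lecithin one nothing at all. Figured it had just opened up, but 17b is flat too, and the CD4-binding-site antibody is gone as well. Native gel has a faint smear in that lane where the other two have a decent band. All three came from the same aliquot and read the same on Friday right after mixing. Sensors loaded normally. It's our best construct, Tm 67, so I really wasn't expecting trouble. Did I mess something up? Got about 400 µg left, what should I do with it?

Probably not. At 37°C, carbomer/lecithin can wipe out binding to unfixed Env trimers within three days, even with a high Tm. The epitopes go together, so 17b stays flat and the band smears. The mechanism is uncertain, with degradation, aggregation on the carbomer and acid damage all possible. Simple assay interference is unlikely given Friday's reading.

Keep the 400 µg frozen for now. Unless you need carbomer, I'd go with saponin mixed just before injection, since 75% after three warm days is workable. Squalene emulsion is a good fallback. Carbomer might still work in rabbits, but I wouldn't risk it with unfixed trimer.

If you need it, crosslink about 100 µg, which should protect it: 0.5 mg/mL trimer in PBS, 5 mM glutaraldehyde, five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Remove open forms on 17b, repurify by size exclusion and recheck PGT145, since fixation can weaken apex binding. Then spend about 40 µg comparing fixed and unfixed trimer in carbomer, saponin and PBS at 0, 4, 24 and 72 hours at 37°C, with 4°C controls.

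Meanwhile, check the leftovers' pH, and if acidic, neutralize the adjuvant before adding protein. Run reducing SDS-PAGE on the whole mixture, plus supernatant and pellet after a hard spin, beside the PBS sample. Full-strength bands mean trapped, unfolded or aggregated protein. Fragments mean cleavage, so try fresh, sterile adjuvant. If little appears, rinse the tube walls with hot sample buffer. Binding that returns in 0.5 to 1 M salt suggests reversible masking.

Check your supply before ordering: five rabbits given three 25 µg doses need 375 µg, so plan another prep.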